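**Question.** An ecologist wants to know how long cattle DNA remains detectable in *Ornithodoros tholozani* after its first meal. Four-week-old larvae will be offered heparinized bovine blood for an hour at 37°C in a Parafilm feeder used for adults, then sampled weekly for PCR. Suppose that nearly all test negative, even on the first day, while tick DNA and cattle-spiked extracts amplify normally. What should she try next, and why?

**Model answer.** The controls argue against failed extraction or inhibition, which leaves the assumption that a delivery method for large animals also works for very small ones. If a subject has to breach a barrier to receive a substance, offering it does not guarantee uptake. Something that never entered can then be mistaken for something that quickly disappeared.

Here the cattle DNA lies on the far side of the Parafilm. Unfed larvae would test negative, so she would underestimate how long a meal can be traced, or waste effort on a more sensitive assay.

She should look for engorgement and change the feeding step. *O. tholozani* larvae seldom feed well through membranes, probably because they are too small to attach, but it is known that they survive and engorge when placed in the blood itself. She should immerse groups of five, 14–32 days after hatching, in 100 µL of heparinized bovine blood overnight at 35°C, recording the hours. She should then wash them three times in phosphate-buffered saline and dry them on tissue. Because blood will have touched their surfaces, killed larvae immersed and washed alongside should be tested for carry-over. Only visibly engorged larvae should enter the time course, each in its own ventilated tube, in darkness at 25°C and 80% humidity.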